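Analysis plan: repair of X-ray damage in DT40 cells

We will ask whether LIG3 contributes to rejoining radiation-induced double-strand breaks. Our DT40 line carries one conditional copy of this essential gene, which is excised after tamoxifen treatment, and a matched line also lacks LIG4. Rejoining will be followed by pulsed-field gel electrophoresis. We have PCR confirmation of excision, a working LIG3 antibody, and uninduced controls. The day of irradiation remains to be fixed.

Ligation activity will determine the irradiation day. Activity can collapse by days 2 to 3 while the western band persists, so waiting for a blank lane would push the experiment into apoptosis, which begins around day 4.

We will score apoptosis and prepare dialyzed whole-cell extracts from induced and control cultures daily through day 5, plus day 3.5. Extract (0.5 to 2 µg) will be incubated with 50 ng of cohesive-ended linear plasmid in ATP and magnesium buffer for one hour at 25°C. This reaction mainly reports LIG3, although LIG1 and LIG4 support repair in cells. The joined fraction on agarose gels, products/(products + linear substrate), will be compared with diluted control extract.

Depletion will be accepted if 5 µg of extract remains inactive and about 5 ng of purified LIG3 restores joining. We will irradiate once activity bottoms out and before apoptosis rises, provisionally on days 3 and 3.5, regardless of the band. Because results from other laboratories are mixed, this window must be checked in both lines.

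The LIG4-deficient line will reveal alternative end joining. Conclusions will require confirmation in LIG3-null cells sustained by another mitochondrially targeted ligase.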